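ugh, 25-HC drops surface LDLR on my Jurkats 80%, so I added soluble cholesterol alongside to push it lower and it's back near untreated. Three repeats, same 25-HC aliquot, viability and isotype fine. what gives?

My bet is that the cholesterol is cancelling your 25-HC. Both sterols should lower LDLR, but soluble cholesterol added alongside 25-HC can bring SREBP-2 target genes back up. Why is unsettled, but one suspect is the carrier. "Soluble" cholesterol is usually mostly methyl-beta-cyclodextrin, which also binds 25-HC and can keep it out of cells. A poorly loaded or precipitated complex can even leave enough empty cyclodextrin to extract cholesterol and push LDLR up.

Run vehicle, the complex, matched empty cyclodextrin and cholesterol from ethanol, each with and without 25-HC. Measure LDLR and HMGCS1 mRNA alongside the stain: if they rebound too, repression has been lost. If empty cyclodextrin blunts the drop while ethanolic cholesterol doesn't, the carrier is probably responsible. If the complex alone raises LDLR or fails to lower it, make it fresh and check that you dosed by cholesterol content, often only about 4 to 5% of the powder.

For the combination, go without cyclodextrin: try 10 µg/mL cholesterol from warm ethanol with your usual 25-HC (1 µg/mL is typical) for 16 to 24 hours, and confirm the transcripts stay low. Mix it quickly into warm medium and match ethanol throughout, ideally at 0.2% or less.

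You may not gain much, though, since 80% could be near the floor. If the extra cholesterol adds nothing, use 25-HC alone and try a longer incubation so existing receptor can turn over, rechecking viability.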